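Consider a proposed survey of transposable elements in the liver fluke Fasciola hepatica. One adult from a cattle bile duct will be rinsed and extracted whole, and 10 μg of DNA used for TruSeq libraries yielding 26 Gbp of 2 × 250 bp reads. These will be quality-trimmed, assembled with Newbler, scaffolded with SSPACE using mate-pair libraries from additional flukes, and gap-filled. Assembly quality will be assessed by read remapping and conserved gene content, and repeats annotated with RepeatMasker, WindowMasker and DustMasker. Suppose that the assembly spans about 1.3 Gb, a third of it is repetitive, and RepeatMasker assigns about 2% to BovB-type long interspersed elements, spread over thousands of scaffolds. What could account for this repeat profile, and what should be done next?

BovB is abundant in cattle, and a rinsed fluke still holds host material in its gut, so carryover deserves a calculation. The reads cover the fluke about 20-fold, and the BovB-type annotation totals 26 Mb. If a generous 1 to 5% of reads were bovine, they would cover the 2.7 Gb cattle genome only 0.1 to 0.5-fold, too thinly to assemble unique sequence appreciably. High-copy BovB would reach assembly depth, but would mostly collapse into short contigs totalling far less than 26 Mb. Assembling dispersed bovine copies with their flanks would require roughly fivefold coverage, or half of all reads, which is implausible for a whole adult full of its own nuclei. Mate pairs mainly link existing contigs and would add little sequence.

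The likeliest explanation is therefore real retrotransposon expansion in a large, repeat-rich fluke genome. BovB belongs to the widespread RTE clade, which also occurs in flatworms, so the label indicates family resemblance and does not establish transfer from cattle.

Next, build a de novo repeat library, which may raise the repeat fraction, and compare its reverse transcriptases phylogenetically with trematode and ruminant elements. Fluke flanks at about 20-fold depth and scarce bovine satellite reads would provide inexpensive confirmation.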